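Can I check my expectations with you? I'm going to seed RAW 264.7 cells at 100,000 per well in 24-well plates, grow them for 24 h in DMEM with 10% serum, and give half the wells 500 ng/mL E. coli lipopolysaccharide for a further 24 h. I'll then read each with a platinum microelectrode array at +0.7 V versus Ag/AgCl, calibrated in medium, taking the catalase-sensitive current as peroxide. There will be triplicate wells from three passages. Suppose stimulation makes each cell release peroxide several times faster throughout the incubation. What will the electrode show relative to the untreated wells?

Let's begin at the source, where total release is the rate per cell times the number of live cells. Could lipopolysaccharide kill enough to cancel the increase? If each cell releases four times faster, we would need to lose three quarters of the population relative to controls. At 500 ng/mL for a day, RAW cells usually slow their growth and suffer some death, but most remain viable. We might roughly expect half to all of the control number, which could trim the difference without erasing it.

Once outside, peroxide can re-enter cells and meet catalase and peroxidases, or react with serum components. If our DMEM contains pyruvate, that alone gives a half-life of roughly five to ten minutes. So we are measuring a standing concentration, set by recent production divided by the removal rate constant. At these low levels removal is approximately first order, which means faster release still gives a proportionally higher concentration. Your assumption that release stays raised throughout matters, because an early burst would be long gone. Stimulated cells may strengthen their defences, but clearance would have to rise severalfold to cancel the effect, and having fewer cells works the other way.

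At the electrode, platinum can also oxidise nitric oxide, nitrite and medium components. Taking only the catalase-sensitive current removes most of that background. We should keep the probe height and reading delay constant, since peroxide is most concentrated near the cells and decays quickly.

We should therefore expect a higher catalase-sensitive current in the stimulated wells, probably by a few times, though perhaps by less than the per-cell increase. Concentrations may well be submicromolar, and untreated wells may be too near the detection limit to give a firm ratio, so pyruvate-free medium and a position close to the monolayer will help. The reading reflects peroxide present at 24 hours and should not be reported as the day's total.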